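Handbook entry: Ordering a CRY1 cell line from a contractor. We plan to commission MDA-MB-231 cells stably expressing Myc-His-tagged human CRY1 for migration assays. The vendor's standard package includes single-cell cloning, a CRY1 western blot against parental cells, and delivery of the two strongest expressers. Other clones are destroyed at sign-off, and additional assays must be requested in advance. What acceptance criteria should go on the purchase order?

Make target repression the basis of acceptance. These cells can repress CRY1 targets and carry over tenfold more CRY1 mRNA while holding less total CRY1 protein than the parent, so the standard package could destroy a usable line.

1. Order several independent CRY1 clones and several empty-vector clones. A clone may have had low clock output from the start, and replication helps separate that from a transgene effect.
2. Specify one culture format throughout, since suspension growth can itself lower CRY1.
3. Require a CRY1 blot with equal protein loading, normalized to actin. Have the slower tagged band, the endogenous band and their sum reported, because the endogenous band is expected to weaken.
4. Require DBP mRNA measurements. This direct target should fall.
5. Request supporting blots, which should show less PER1 and PER2 and more BMAL1.
6. Forbid disposal of any clone with a tagged band until you have reviewed these data.

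If DBP falls reproducibly without extra protein, set no abundance minimum, and accept the tagged clones that repress it most consistently.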